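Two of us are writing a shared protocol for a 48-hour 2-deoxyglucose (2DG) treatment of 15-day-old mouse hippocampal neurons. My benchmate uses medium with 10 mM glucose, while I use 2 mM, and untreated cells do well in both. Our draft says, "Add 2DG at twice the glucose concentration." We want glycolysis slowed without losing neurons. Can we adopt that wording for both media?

Specify both concentrations, provisionally 10 mM glucose and 20 mM 2DG. That combination can preserve normal survival, whereas your 2/4 mM version is likely to kill more neurons with a fifth as much inhibitor. Two media that support untreated cells equally well can differ once glucose must compete with 2DG.

Support for exact limits is sparse, so test both recipes on several preparations. For each, include a control swapping 2DG for equimolar mannitol. After two days, count propidium iodide-positive nuclei over Hoechst-positive nuclei. Adopt only a recipe that inhibits glycolysis without adding death.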